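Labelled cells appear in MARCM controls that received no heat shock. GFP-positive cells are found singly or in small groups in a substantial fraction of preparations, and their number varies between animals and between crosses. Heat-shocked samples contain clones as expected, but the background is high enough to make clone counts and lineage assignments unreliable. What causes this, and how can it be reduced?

The likeliest cause is leaky hs-FLP expression, which produces real clones at random times without a heat shock. Small groups and wide variation between animals are typical.

The quickest test is to examine unshocked animals of the same genotype with and without hs-FLP, about 20 of each. This separates leak from the other possibilities:

- If the background disappears without FLP, leak is responsible. Keep crosses at 18°C before the shock, and afterwards if practical, avoiding crowded vials and warm benches. Development takes about twice as long as at 25°C, so adjust the shock timing. Use one copy of hs-FLP, and try a weaker insertion if needed, as hs-FLP122 is particularly active.
- If it persists and is faint or recurs in the same cell types, Gal80 is probably failing to suppress a strong driver. Use a weaker driver, fewer UAS copies or another tub-Gal80 insertion on the same arm. Check the reporter without Gal4 too, since some insertions express on their own and need replacing.
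- If it persists as rare, bright, randomly placed cells, spontaneous recombination or loss of Gal80 is possible. This is seldom frequent, but dissecting young, age-matched animals limits its accumulation.

For the next attempt, collect eggs over four to six hours, rear at 18°C and give a single shock in a 37°C water bath at the required stage. Compare 15, 30 and 60 minutes, and choose the shortest that gives clones well above background, ideally tenfold. Keep the cross direction and the sex scored constant, because hs-FLP is usually on the X.

Include unshocked siblings from every cross and score them blind, recording clone size and position as well as number. Their rate lets you correct average counts, but cannot tell you which individual clones were induced, so the existing samples are unsafe for birth dating. Accept lineages only when they recur in independent animals well above the control rate. If overlapping events remain a problem, twin-spot MARCM helps by labelling both sister clones, although it still needs a quiet FLP source.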